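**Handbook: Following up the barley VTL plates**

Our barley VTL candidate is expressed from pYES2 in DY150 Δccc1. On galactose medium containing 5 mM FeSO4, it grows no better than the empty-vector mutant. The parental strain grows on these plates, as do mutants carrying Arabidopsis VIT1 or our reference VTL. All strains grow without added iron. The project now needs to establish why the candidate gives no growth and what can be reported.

A VTL negative calls for a change of host when it comes from BY4741, which can conceal rescue that DY150 would reveal. These plates were made with DY150 already, so that concern does not apply. Keep the strain and proceed with routine troubleshooting.

1. **Record the controls.** Photograph the plates with and without iron. Growth without the supplement shows that the transformants are healthy, and rescue by the reference VTL shows that the assay can detect a member of this family.
2. **Prepare a lower iron series.** Pour synthetic galactose medium lacking uracil with, for example, 0, 1, 2, 3, 4 and 5 mM added FeSO4. A weak transporter may protect cells only under a milder load.
3. **Spot fivefold serial dilutions.** Start from equal cell densities, and put the candidate and all existing controls on every plate so that they face identical conditions.
4. **Score against the empty-vector mutant.** Use only concentrations that still suppress it while the positive controls grow. A reproducible advantage counts, because rescue need not reach the parental level.
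5. **Check protein accumulation.** If there is still no rescue, immunoblot galactose-induced cells, using a tagged version if no antibody exists. A correct plasmid does not guarantee a stable protein.
6. **Check localisation.** Examine a fluorescent fusion, bearing in mind that tags can alter behaviour. A protein held in the wrong compartment may be unable to protect the cell.
7. **Report what was observed.** If rescue appears, give the iron concentration and describe it as support for iron removal from the cytosol. It does not identify the iron's destination, the metal specificity or the location in barley. Otherwise, state that the candidate did not complement DY150 Δccc1 under the conditions tested. Transport in barley remains possible, because yeast may lack something the protein needs.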